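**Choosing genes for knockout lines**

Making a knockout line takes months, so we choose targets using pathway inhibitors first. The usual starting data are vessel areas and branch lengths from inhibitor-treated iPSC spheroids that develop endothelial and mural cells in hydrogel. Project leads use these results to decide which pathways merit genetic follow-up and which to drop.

Test each inhibitor with and without added growth factors before dropping its pathway.

1. Run basal medium beside medium containing 50 ng/mL VEGF and 20 ng/mL FGF2. Similar networks result, but internal assembly and outward sprouting can respond differently.
2. Compare against each medium's own vehicle and retain hits from either. Notch inhibition, for example, can erase supplemented vessels while leaving basal area normal.
3. Verify that your line forms networks in both and sprouts more with supplements, because evidence that this generalises is sparse.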